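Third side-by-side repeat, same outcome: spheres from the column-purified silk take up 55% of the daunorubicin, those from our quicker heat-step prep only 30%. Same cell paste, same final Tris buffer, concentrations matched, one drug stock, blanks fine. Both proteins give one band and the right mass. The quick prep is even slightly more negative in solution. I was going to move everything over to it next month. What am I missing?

My best bet is that the two routes leave the silk folded differently, changing the spheres' porosity and charge. The more negative protein can give the less negative spheres, which may bind less cationic daunorubicin. Measure both sets of spheres' zeta potential in 10 mM NaCl and load neutral rhodamine B. Similar rhodamine uptake points to charge.

Alternatively, nucleic acid or endotoxin is surviving the heat step. Both escape your checks, add negative charge and can alter sphere assembly. Leached nucleic acid could also hold daunorubicin in the supernatant.

Compare circular dichroism (both at 1 mg/ml), UV spectra and DLS of the solutions, and scan supernatants from drug-free spheres. Extra absorbance at 260 nm suggests nucleic acid, so try Benzonase with 2 mM magnesium, then anion exchange, which also reduces endotoxin. If the spectra match, assay endotoxin. If folding or aggregation differs, dissolve some of each prep in 6 M guanidine thiocyanate, dialyse and remake the spheres. Converging uptake, possibly at the lower level, would implicate that difference.

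Hold off switching until two independent batches load properly. Heating followed by one column is your fallback, but may not restore loading.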